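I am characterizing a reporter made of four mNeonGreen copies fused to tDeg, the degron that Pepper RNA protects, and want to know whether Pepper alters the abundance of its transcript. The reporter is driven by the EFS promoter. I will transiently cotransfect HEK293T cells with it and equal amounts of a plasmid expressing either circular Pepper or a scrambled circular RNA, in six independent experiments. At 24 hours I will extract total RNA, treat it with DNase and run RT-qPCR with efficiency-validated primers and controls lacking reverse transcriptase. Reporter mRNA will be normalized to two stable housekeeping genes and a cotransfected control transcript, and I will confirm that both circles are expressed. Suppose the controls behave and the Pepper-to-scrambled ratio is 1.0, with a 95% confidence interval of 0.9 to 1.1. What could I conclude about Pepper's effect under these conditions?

A ratio of one would mislead you if the assay were mostly measuring something Pepper could not change, and after transient transfection the obvious candidate is plasmid DNA. It carries the same sequence as your transcript and could swamp a real difference. You treat with DNase, however, and clean controls lacking reverse transcriptase would show that the signal comes from RNA. The four mNeonGreen copies could give several amplicons per transcript, but that multiplier is the same in both groups and cancels.

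Normalization could also conceal an effect if the reference moved along with the reporter. The cotransfected transcript accounts for plasmid delivery, while the two stable housekeeping genes provide an independent anchor, so a hidden shift is unlikely when all three behave. The scrambled circle matches the burden of expressing a small circular RNA, and confirming both circles rules out the possibility that you saw nothing because Pepper was absent.

Would an unchanged transcript be at odds with how the system works? Pepper binds the tDeg peptide and shields the protein from degradation, which requires no change in mRNA. The cells could become much brighter while their transcript level stays put. Your RNA measurements do not themselves demonstrate that protection, but your question about abundance does not depend on demonstrating it. Nor do they separate synthesis from decay, so the conclusion belongs to the amount present at 24 hours.

That leaves precision, and here you have more than a failure to find significance. An interval of 0.9 to 1.1 across six independent experiments is evidence against any substantial change, although a shift of a few percent remains possible. I would go ahead without adding anything. With that result, you could confidently conclude that circular Pepper, compared with the scrambled circle, does not alter the abundance of this EFS-driven transcript by more than about 10% in HEK293T cells at 24 hours.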